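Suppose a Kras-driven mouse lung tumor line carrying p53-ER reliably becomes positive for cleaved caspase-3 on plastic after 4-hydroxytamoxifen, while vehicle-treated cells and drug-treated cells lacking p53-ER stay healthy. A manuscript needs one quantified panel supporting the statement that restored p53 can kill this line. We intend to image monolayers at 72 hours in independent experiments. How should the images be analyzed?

The primary outcome will be the fraction of cells positive for cleaved caspase-3 in monolayers. Images will be scored blind. Within each experiment we will subtract the vehicle value from the treated value, then report the mean difference and its confidence interval, with independent experiments as the replicates. Cells lacking p53-ER will be analyzed identically to control for drug toxicity.

We considered whether a second culture format is needed. In lines from this model, apoptosis can be detected in Matrigel at 72 hours while plastic shows only slowed growth. That result varies between laboratories, so anyone facing a negative monolayer should check their own cells in both formats, counting floating cells, before concluding that p53 only arrests.

Our line already shows controlled, p53-dependent apoptosis on plastic, and the statement is only that p53 can kill it. Any additional death in a gel would leave that statement intact. We will therefore use monolayers alone and report the result as evidence that restored p53 can kill these cells.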